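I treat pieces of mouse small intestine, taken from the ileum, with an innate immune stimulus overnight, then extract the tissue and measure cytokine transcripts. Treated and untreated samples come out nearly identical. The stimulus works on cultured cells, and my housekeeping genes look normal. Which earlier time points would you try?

Flat results like these can arise when villi break away during incubation and their induced transcripts are discarded with the medium. The leftover wall still supplies normal housekeeping signals.

Before changing the timing, repeat with treated and untreated pieces paired by mouse and by presence of a Peyer's patch, as villi from patch-bearing pieces may react more. Centrifuge the medium and rinses cold, initially at 500 × g for five minutes, and extract the sediment as its own sample alongside the tissue. Move to earlier times if neither fraction responds.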